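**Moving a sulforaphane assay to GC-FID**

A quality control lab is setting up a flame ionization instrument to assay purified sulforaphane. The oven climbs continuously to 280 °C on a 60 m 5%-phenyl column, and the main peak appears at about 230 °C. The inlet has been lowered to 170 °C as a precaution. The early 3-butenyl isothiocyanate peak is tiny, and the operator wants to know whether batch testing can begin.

Approving this setup would mistake a tiny breakdown peak for a tiny loss. Sulforaphane also decomposes along a hot column, and the product emerges as a broad hump just before it.

Stop the ramp at 150 °C until sulforaphane has completely eluted, then bake out. Return the inlet to 225 °C with a 20:1 split, which should cost under 1%. Inject a pure standard and examine the baseline ahead of its peak, identifying any hump by GC-MS. Column losses are poorly quantified, so compare both programs using an internal standard.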